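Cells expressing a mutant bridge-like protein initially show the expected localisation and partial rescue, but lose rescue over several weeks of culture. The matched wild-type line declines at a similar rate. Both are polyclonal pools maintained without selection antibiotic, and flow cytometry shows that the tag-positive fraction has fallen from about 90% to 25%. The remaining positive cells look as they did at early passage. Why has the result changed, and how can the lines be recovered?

Your pools have most likely been overtaken by cells that silenced or lost the transgene, or never carried it. Both lines decline together and the positive cells look unchanged, so this is dilution of the rescue rather than a change in the mutant. Gating on tag-positive cells should restore the original result.

- Thaw an early vial and maintain it under selection, which is the cleanest fix.
- Otherwise, sort both pools using the same expression window. Reselection alone may fail if resistance has a separate promoter.
- If drift recurs, rebuild at a safe-harbour locus with resistance linked by IRES or 2A, using inducible expression if the protein slows growth.

Bank plenty of vials immediately, use each thaw for only two to three weeks, and check the positive fraction with every experiment.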